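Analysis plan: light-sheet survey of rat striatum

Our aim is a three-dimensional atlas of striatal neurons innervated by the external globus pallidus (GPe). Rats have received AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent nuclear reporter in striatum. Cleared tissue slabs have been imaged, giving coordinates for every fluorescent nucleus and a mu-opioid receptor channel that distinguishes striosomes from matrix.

Fluorescence alone cannot establish direction, because striatum projects heavily to GPe and AAV1 also moves retrogradely. We will therefore compute matrix/(matrix + striosome) per rat, using equal adjacent volumes within the reporter's spread. The same fraction will be measured for separately labeled, VGAT-positive GPe boutons, which favor matrix, and for neurons filled by FluoroGold from GPe, which are evenly distributed. A strong shift toward the boutons will support transsynaptic labeling, whereas resemblance to FluoroGold will suggest retrograde uptake. We expect mainly recipients, but reports differ between laboratories, so this check precedes atlas construction.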